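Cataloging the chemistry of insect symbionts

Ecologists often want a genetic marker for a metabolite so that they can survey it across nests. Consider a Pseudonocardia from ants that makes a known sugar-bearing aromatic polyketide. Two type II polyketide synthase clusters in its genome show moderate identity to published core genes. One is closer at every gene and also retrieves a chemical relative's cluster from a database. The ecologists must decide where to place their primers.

Let the sugar guide the choice. Because core genes chiefly preserve family history, the real source may be the poorer match throughout and retrieve no chemical relative. Query the genome by tblastn with characterized enzymes for that sugar. If complete hits and a glycosyltransferase accompany the poorer match's intact minimal synthase, hypothesize that this cluster builds both scaffold and decoration. Its rival's scores alone earn it no share in the pathway.

Results from different groups are inconsistent, so this reasoning may not transfer. Before surveying nests, confirm that disrupting the chosen ketosynthase stops production and complementation restarts it.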